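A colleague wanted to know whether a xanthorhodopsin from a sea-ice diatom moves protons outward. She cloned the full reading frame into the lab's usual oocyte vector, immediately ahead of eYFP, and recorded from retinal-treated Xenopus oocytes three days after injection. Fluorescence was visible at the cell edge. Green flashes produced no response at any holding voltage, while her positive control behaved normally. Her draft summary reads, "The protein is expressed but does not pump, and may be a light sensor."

The control validates the rig, but the conclusion should read "activity undetermined." Only a direct C-terminal fusion was tested, and such a fusion can be inactive even when it reaches the surface and the native protein works. Changing to HA or Myc would not settle matters, as small tags can also suppress current.

The essential revision is to make two further clones. In the first, restore the stop codon and change nothing else. That isolates the tag's effect, although weak surface delivery could still mask activity.

The second addresses delivery as well. Remove any predicted N-terminal targeting peptide. Ahead of the candidate, place rat gastric H+/K+-ATPase β-subunit residues 1–105 followed by the first ten residues of Coccomyxa rhodopsin. Behind it, place the Kir2.1 Golgi trafficking signal, then eYFP, then the Kir2.1 endoplasmic reticulum export signal.

She should divide each oocyte batch among these clones, her original and the known pump, giving about 30 ng of cRNA per cell. After two to three days at 16°C in 1 µM all-trans-retinal, she should measure light responses between −120 and +30 mV.

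If the stop codon alone brings back current, eYFP is the likely culprit. If the leader boosts edge fluorescence and current together, transport to the membrane was probably inadequate. If everything stays flat, she needs another kind of assay on untagged protein.

Any current should then survive exchanging sodium for N-methyl-D-glucamine and chloride for aspartate. Over about pH 5.6–8.8, it should shrink in acidic baths and at negative potentials while staying outward. Should it reverse, she must recheck the clone, because changing the conserved helix III arginine can create a proton channel.

Rescue is not assured, as the precedent is essentially a single protein. Until a tagged version proves functional, any growth or complementation tests should use the untagged gene.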